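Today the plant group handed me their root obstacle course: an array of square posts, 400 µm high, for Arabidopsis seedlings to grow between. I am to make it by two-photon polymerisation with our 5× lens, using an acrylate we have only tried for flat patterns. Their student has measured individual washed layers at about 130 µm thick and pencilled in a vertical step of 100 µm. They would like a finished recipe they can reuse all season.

On paper there is 30 µm of overlap, and height should follow (N − 1)s + h for N layers of thickness h at step s. But that only describes a stack that survives washing. The likely weakness is that each long voxel has a firm centre and poorly crosslinked ends. Posts joined by those ends can come out squat or bent, or vanish. The workable step could be around a fifth of the pencilled one, so washed stacks must decide it.

1. I'll establish which powers and speeds leave single layers standing after development. Seeing them just after writing isn't enough.
2. Within that range, I'll write 100 × 100 × 400 µm blocks, crossing step size with power at a few speeds. Line spacing and glass treatment must match the final array.
3. I'll cover 10 to 100 µm in tens and add 5 µm, to get below a tenth of the estimate. This matters most, because a narrow search around 100 µm might contain nothing usable.
4. I'll develop them exactly as I will the posts, then take side views by two-photon fluorescence. I'll note survival and shape, and plot measured height over design height against step.
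5. Wherever blocks are low, crooked or absent despite an exposure that single layers tolerate, I'll shrink the step first. Turning up the power can add height while leaving them unsound, and slowing down is unlikely to help. Solid but overly tall blocks would point to overcuring, so the finest step isn't automatically best.
6. I'll adopt the largest step that repeatedly gives whole blocks close to 400 µm, then increase speed for as long as they still pass.
7. I'll compare images of the actual array before and after the solvent.

The weak-ends explanation is an inference, and the factor of five comes from different resin and optics. It only tells me where to look. The recipe will say to recalibrate if the resin, developer or lens changes.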